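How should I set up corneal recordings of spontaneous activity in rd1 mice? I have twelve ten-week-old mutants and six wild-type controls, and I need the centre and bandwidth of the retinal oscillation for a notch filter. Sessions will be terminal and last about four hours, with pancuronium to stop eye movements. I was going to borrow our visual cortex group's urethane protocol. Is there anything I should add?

Change the anaesthetic to ketamine/xylazine, because that matters more than anything in the analysis. Urethane slows the rd1 rhythm to 7-8 Hz and sharpens it into a tall peak roughly 1 Hz wide. It looks excellent, but your notch would be too low and about 4 Hz too narrow. Ketamine/xylazine gives 10-15 Hz, consistent with isolated retina, and a width near 5 Hz, even in paralysed, ventilated mice.

1. Induce with intraperitoneal ketamine at 87.5 mg/kg and xylazine at 10 mg/kg. This lasts about an hour, so give 10% ketamine supplements before then. Omit benzodiazepines, since diazepam nearly abolishes the rhythm. Isoflurane and barbiturates are also suspect.
2. Work out the top-up schedule in unparalysed mice, because paralysis hides reflexes. Establish surgical anaesthesia and ventilation before giving pancuronium at 0.4 mg/kg intraperitoneally. Watch heart rate continuously and supplement at any sign of arousal.
3. Fix the head, tape back the whiskers and record in darkness at 0.1-500 Hz, sampling at 2 kHz. Breathing artefacts at 1-3 Hz lie well below the rd1 peak.
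4. Filter five-second epochs at 1-45 Hz, discard those with artefacts and average the spectra for each eye.
5. Fit log power as an aperiodic background plus Gaussian peaks. The mean is the centre, and 2.355 standard deviations is the full width at half maximum.
6. Put the notch at the median centre across animals, and widen the median width to cover the spread of centres. Expect about 11-13 Hz and a bandwidth of at least 5 Hz.
7. Check that your wild types lack the peak and that it follows neither breathing nor heartbeat.

Don't pool these data with urethane recordings. The direct evidence comes from few animals, none awake, so keep the notch tunable. You can check the effect by recording separate littermates under each anaesthetic.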